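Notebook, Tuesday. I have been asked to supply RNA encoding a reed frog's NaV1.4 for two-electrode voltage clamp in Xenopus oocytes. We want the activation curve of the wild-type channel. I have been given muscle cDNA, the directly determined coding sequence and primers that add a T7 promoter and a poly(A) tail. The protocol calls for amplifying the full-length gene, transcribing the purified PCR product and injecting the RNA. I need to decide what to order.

A long frog sodium channel makes me wonder briefly whether I need a synthetic gene. Some poison frog NaV1.4 sequences rearrange while being propagated in E. coli, even after standard codon optimization. In that situation I would redesign the DNA to be as unlike the original as possible without altering the protein.

Here, however, the template goes straight from PCR into transcription. It is never grown in bacteria, so there is no opportunity for cells carrying deletions to take over. Recoding would add cost and delay for no benefit, and I will use the native sequence.

I need a high-fidelity polymerase, a cleanup kit and a capped T7 transcription kit. I will check that the forward primer provides a good translation start, keep the cycle number low, confirm a single full-length band and sequence the product. After transcription I will check RNA integrity on a denaturing gel. Then I will inject oocytes alongside water-injected controls, allow a few days for expression and record a family of voltage steps for the activation curve.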